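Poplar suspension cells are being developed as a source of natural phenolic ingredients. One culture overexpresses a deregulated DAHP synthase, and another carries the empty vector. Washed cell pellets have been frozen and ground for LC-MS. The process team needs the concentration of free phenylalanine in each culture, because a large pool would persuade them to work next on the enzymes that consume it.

The phenylalanine signal from such cells has three possible origins: the true pool, arogenate that decomposed in the tube, and arogenate that decomposes inside the spectrometer. Writing P and A for the original pools, the apparent amount after correcting for losses is

S = P + fA + k(1 − f)A.

Here f is the fraction converted during preparation, and k describes the signal from surviving arogenate that is counted as phenylalanine. Deregulation can make A much larger than P. Ordinary water partitioning gives f near one half, so S may be several times P. Labelled phenylalanine removes neither extra term.

**First, minimise f.** Even mild acidity drives the reaction, so the extract needs buffering. Keep 30–40 mg of powder on ice for one hour in 400 µL of 2:1 methanol:chloroform with 25 µM norvaline and 10 µM ¹⁵N-arogenate. Clear it at 20,000 × g and 4 °C for 5 minutes. Combine each 175 µL of supernatant with 75 µL chloroform and 135 µL cold 1% 2-amino-2-methyl-1-propanol, pH 10. Vortex for 5 minutes and centrifuge again. Freeze-dry up to 250 µL of the upper layer and reconstitute in 100 µL of 80% methanol containing 1 mM NaOH.

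**Second, eliminate k.** Fragmentation cannot tell the ions apart, but elution time can. Run zwitterionic HILIC with an acetonitrile/water gradient, 5 mM ammonium acetate and 0.2% acetic acid. At m/z 164.071 in negative mode, assign the peak matching the standard to phenylalanine and the later one to arogenate. Now S = P + fA.

**Third, estimate the remainder.** Labelled arogenate reacts like the native compound, so, allowing for aliquots and recovery,

f = moles of ¹⁵N-phenylalanine at phenylalanine's retention time ÷ moles of ¹⁵N-arogenate added.

Expect at most 0.05. Correct A by the label's recovery, since norvaline would underestimate it, and calculate P ≈ S − fA. Even f = 0.03 adds 30% when A is ten times P.

The size of the bias rests on limited Arabidopsis data, so compare alkaline and water preparations of these cells.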